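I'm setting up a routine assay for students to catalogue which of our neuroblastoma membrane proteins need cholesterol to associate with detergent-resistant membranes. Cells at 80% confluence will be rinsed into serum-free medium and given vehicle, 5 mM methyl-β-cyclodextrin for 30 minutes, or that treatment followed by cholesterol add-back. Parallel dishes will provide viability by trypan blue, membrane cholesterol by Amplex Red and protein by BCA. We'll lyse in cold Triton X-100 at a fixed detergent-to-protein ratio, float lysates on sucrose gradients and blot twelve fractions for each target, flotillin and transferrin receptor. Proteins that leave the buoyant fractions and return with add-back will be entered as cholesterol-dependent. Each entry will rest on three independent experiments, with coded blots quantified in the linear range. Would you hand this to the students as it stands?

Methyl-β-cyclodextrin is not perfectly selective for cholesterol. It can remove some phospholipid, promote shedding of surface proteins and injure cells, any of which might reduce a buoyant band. Trypan blue covers injury, and summing all twelve fractions helps reveal shedding. Does anything cover the other lipids? Amplex Red does not measure them, and added cholesterol could restore membrane order by compensating for their loss. A protein displaced by phospholipid or sphingolipid extraction could therefore be entered as cholesterol-dependent. Results vary between laboratories, so I would add a lipid check on these cells.

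In each of the three experiments, take parallel vehicle, treated and add-back dishes. Wash and homogenise the cells without detergent, remove nuclei, and pellet membranes at 100,000 × g for an hour. Measure protein and cholesterol, then extract with chloroform and methanol and quantify phosphatidylcholine and sphingolipids by thin-layer chromatography against standards. Express each per milligram of protein and calculate its loss as 1 − treated/vehicle.

Students should write "cholesterol-dependent" only when cholesterol alone falls and add-back returns it and flotation to baseline. Otherwise, the entry should read "cyclodextrin-sensitive and reversed by cholesterol loading".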